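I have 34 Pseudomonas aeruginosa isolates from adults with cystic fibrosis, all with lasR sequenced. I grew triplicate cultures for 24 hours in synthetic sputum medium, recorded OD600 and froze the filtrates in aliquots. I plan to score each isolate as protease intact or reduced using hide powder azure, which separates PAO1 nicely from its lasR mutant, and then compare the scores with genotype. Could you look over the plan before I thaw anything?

Base your calls on casein and elastin. Hide powder can read normally in a clinical lasR mutant that has lost two-thirds or more of its activity on those substrates. Success with PAO1 does not validate it in other backgrounds.

1. Thaw aliquots once and dilute them with medium to a common harvest OD600 equivalent.
2. Put 30 µL on a 6 mm disk on skim milk agar. After 16 hours at 37°C, record the clearing diameter minus 6 mm.
3. Shake 100 µL with 10 mg Elastin-Congo Red in 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, for 6–18 hours at 37°C. Centrifuge and read blank-corrected A495.
4. Include sterile medium, heated filtrate (95°C, 10 minutes) and parent and mutant pairs, preferably some clinical. Convert readings to relative activity using wild-type dilutions.
5. Blind to isolate genotype, set each threshold between the proficient and deficient controls.

Call isolates intact when both activities remain and reduced when both are low, whatever hide powder shows. Repeat borderline or split results, and report lasting splits by substrate.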